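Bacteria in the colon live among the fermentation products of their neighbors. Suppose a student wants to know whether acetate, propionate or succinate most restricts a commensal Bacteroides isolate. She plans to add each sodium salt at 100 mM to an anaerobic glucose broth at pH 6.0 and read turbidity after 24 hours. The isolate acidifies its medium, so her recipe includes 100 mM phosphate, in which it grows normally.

A buffer that is harmless alone can greatly strengthen an acid's apparent effect, or even reverse it. Partial inhibition may become complete, and mild stimulation may become severe inhibition. Normal growth in phosphate cannot reveal this, so each acid must be tested without added buffer and at several buffer concentrations.

First, prepare every acid and an acid-free control with 0, 10 and 50 mM phosphate, plus 100 mM if it may be needed. Use three independent cultures and uninoculated blanks. Adjust each complete medium to pH 6.0, then measure pH after sterilization and gas equilibration, and after growth.

Second, calculate ionic strength, I = ½Σcz², from each ion's molar concentration c and charge z, including counterions and titrant. Find the dissociation ratios from base/acid = 10^(pH − pKa). At pH 6 and 100 mM, sodium acetate or propionate contributes about 0.10 M, succinate 0.25 M and phosphate 0.13 M. Topping up to equal sodium does not equalize ionic strength and may deepen inhibition. Instead, match each acid's ionic strength in a separate sodium chloride control.

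Third, divide each blank-corrected turbidity by the acid-free value at the same phosphate level. A changing ratio suggests an interaction. Test it by fitting turbidity against acid, buffer and their interaction. Model ionic strength separately, since those factors largely determine it. To investigate further, retest the acid with sodium chloride replacing phosphate at equal ionic strength.

Finally, choose the weakest buffer that holds pH within about 0.2–0.3 units, and confirm that neighboring levels give similar acid effects. Counter drift with less sugar, earlier readings or automatic titration before adding buffer. If levels disagree, report each with its final pH, because drift could also be responsible.

The evidence for this interaction is narrow, it varies with pH, and ionic strength is only a possible cause. Even 50 mM must therefore be checked for this isolate.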